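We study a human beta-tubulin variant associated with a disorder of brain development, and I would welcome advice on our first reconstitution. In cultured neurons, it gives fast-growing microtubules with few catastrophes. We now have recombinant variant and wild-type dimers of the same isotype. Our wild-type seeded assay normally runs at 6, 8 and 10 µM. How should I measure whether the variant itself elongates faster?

Growth rates in this assay arise when soluble dimers add to an anchored seed and you track the extension over time. That requires enough tubulin for seeds to elongate, but not so much that it assembles throughout the solution. Your neuronal observations suggest that both limits could be lower for the variant, so copying your normal conditions might yield nothing you can track.

First, confirm the wild-type range with this preparation, including the concentration at which seeds stop elongating.

Next comes the decisive experiment. Test the variant by itself at, say, 10, 6, 4, 3, 2, 1 and 0.5 µM. Keep going even where wild type is idle, since that may be the only region in which the variant behaves. If you find clean growth, gather rates at several concentrations there, and you will need no mixtures.

If the whole series fails, mix the proteins 1:1 and pair each mixture with pure wild type at the same total. Totals of 6, 8 and 10 µM require 3, 4 and 5 µM of each. Test 5 µM wild type separately, and reduce the totals if it grows. When that control stays bare and the mixtures elongate, you can conclude that the variant contributes. This fallback has only narrow support from yeast tubulin, so that check is essential with human protein.

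For either route, make independent repeats and fit each series to v = kC − b, with v the growth rate and C the total concentration. The slope k reflects the apparent on-rate and is your comparison when the ranges are separate. Where they overlap, compare rates at equal totals too. Avoid setting concentrations from b/k, which may fall far below the usable range.

Label mixture results as such, because a single ratio cannot be extrapolated to pure variant. If mixtures also fail, pellet a warmed sample to look for polymer or aggregates, and consider a smaller variant share, although that option is untested.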